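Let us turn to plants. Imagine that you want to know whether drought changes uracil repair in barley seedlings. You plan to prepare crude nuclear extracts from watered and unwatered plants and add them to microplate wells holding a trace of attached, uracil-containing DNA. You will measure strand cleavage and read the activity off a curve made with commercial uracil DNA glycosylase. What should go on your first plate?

Run several amounts of extract, each with and without 1 µg/ml herring sperm DNA, before you compare any plants.

Here is why. Nuclear extract from human HepG2 cells is rich in active uracil glycosylase, yet on a plate like yours it appears to have hardly any. Your instinct would be to add more, but beyond about half a microgram per well, you get even less cleavage. You might then try diluting, and find the signal feeble and irregular. All the while, the commercial enzyme gives a lovely curve, so you blame the cells. Supply herring sperm DNA as a competitor, however, and the activity appears, rising in step with the amount of extract.

Will barley do the same? Perhaps, and your first plate is there to find out.

Begin with some extract from watered plants and some from dry ones. Make a series of each, starting below half a microgram and ending at the largest load you would consider. Prepare every point in two versions, one with the competitor already in the buffer when the extract meets the substrate, and one without. Next, prepare your commercial standards in those same two buffers, so you can see whether the addition changes the assay itself. Then repeat the extract conditions on DNA that has no uracil. Any cutting there is background, and you subtract it. Keep all of this on one plate, so that plate differences cannot pass for a competitor effect.

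Now plot the corrected activity against protein and ask two questions. Did the competitor increase cleavage at the lesion? Did the standards stay where they were? If both answers are yes, herring sperm DNA belongs in every well from now on. Pick a load where twice the extract gives twice the activity, and compare your watered and droughted seedlings there.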